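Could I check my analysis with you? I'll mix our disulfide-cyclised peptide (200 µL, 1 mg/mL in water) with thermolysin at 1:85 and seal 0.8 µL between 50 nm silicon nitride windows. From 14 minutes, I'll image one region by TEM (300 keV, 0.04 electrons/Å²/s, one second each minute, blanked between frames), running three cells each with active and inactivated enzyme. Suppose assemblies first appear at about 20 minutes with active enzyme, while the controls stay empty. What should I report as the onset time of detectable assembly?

The first thing I would weigh is whether the beam makes the assemblies. Each frame delivers 0.04 electrons/Å², so the seven frames from 14 to 20 minutes total about 0.28 electrons/Å². That is very low for liquid-cell TEM, although it still generates radicals, and disulfides are susceptible to them. The stronger evidence is the inactivated-enzyme control, which contains the same peptide, protein load and windows and receives the same exposure. If radiolysis alone aggregated this mixture, those cells should develop structures too, yet they stay empty.

A narrower possibility is that the beam acts specifically on cleaved peptide, which the controls lack, or damages the enzyme locally. To change the onset materially, those few exposures would have to outweigh continuing proteolysis throughout the cell. Radicals are short-lived, and each 59-second dark interval lets peptide and enzyme diffuse roughly a hundred micrometres in free solution, exchanging with unexposed liquid. I think a large shift is unlikely, especially as cleavage already offers a direct route to assembly. A final look at a previously unexposed region would readily confirm that assemblies also form without irradiation.

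I would also consider whether the time transfers to bulk solution. Window surfaces can affect nucleation, and small early aggregates will be invisible through the liquid and nitride. That limits the claim to detectable assembly in this cell, which is what is being measured. The unobserved first 14 minutes do not hide that onset, because the initial frames are empty.

I would report that enzyme-dependent assemblies first became detectable about 20 minutes after mixing under these liquid-cell conditions, with none in the inactivated controls. I would give each cell's last empty and first positive frame, for example 19 and 20 minutes, together with the one-minute sampling interval and cumulative dose of about 0.3 electrons/Å².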